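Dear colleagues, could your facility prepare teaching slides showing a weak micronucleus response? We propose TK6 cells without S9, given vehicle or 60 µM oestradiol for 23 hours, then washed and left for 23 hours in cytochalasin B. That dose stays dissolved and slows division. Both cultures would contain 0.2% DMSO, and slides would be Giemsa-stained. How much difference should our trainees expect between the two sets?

Thank you for the request. Solvent effects are the usual worry with a small signal, but your matched DMSO takes care of that comparison.

The slower division matters more. When a procedure is timed for something brisk, anything that develops gradually can still be invisible at the end. Plant biologists find this in leaves engineered to make a bioplastic in the cytosol: harvested when a fluorescent marker peaks, they may show no polymer although the introduced pathway works.

In your proposal, untreated TK6 growth sets the pace as that marker does, and micronuclei are the product that comes late. They form only through division, and oestradiol-arrested cells probably need more than a day to undergo it while still exposed. Your trainees may therefore find no difference at all. They would conclude either that oestradiol does not induce micronuclei or that they cannot score them.

A day's treatment can miss this effect even when the dose is cytotoxic, and the day of recovery does not count as further treatment. We suggest exposing for 48 hours, then washing and adding 4.5 µg/mL cytochalasin B for 23 hours. We would use several concentrations from 40 to 75 µM, with vehicle cultures kept equally long and below one million cells/mL. Before making the class set, we would score a sample and select a concentration with a clear increase and a relative population doubling of at least about 50%.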